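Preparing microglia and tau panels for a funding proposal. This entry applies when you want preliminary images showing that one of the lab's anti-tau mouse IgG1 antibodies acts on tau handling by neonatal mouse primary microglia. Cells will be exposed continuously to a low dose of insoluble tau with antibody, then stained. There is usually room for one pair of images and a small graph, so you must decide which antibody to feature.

1. Expect the persuasive panel to be the dim one. Active antibodies cut staining here to roughly one-third to two-thirds of control, so the most luminous field may advertise your weakest candidate.

2. Combine about 6 ng/ml tau with 10 µg/ml antibody in serum-free medium for 30–45 minutes at 37°C before dosing. Treat a matched isotype identically to provide the baseline.

3. Give duplicate wells about 3 µg/ml anti-CD16/CD32, both 1.5 hours before and during exposure. If this Fcγ receptor block raises staining, choosing by brightness will misrank receptor-dependent activity. A rise to about double control is established for a single antibody.

4. Wash, fix, permeabilise and stain with a non-mouse antibody to a distant tau epitope, to avoid interference from the treatment antibody.

5. Compare spot area per viable cell with the isotype from that preparation. Write "net lowering of cellular tau staining" in the legend, because a still image measures neither uptake nor degradation rate.

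6. Feature the antibody that lowers staining most, beside its isotype control.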